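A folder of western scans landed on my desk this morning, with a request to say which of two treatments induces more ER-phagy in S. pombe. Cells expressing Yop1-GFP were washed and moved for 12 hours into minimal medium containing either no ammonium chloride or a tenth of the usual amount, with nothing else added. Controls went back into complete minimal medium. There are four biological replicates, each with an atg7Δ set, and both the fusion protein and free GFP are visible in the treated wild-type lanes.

Before ranking treatments by released GFP, I should ask whether either one interferes with the release itself. The case I know involves DTT. It can inhibit proteolysis in the vacuole, so reporter arrives without being cut, and a comparison with starvation may come out backwards. That would send me to imaging and to counting cargo-filled autophagosomes in a fusion mutant.

These flasks differed only in how much ammonium they held. None received DTT or any other additive, and nitrogen-limited cells digest vacuolar cargo readily. I can use the standard analysis.

First, I will match the lanes to the sample sheet and confirm that each replicate's conditions share a membrane. I will work from raw scans without saturated pixels, because an overexposed fusion band would inflate the apparent cleavage.

Second, I will measure the Yop1-GFP and free GFP bands, taking a blank area beside each as its background.

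Third, I will compute free GFP / (free GFP + Yop1-GFP) for every lane. Using the fraction protects me against uneven loading, which is likely when cultures have grown by different amounts.

Fourth, I will take away the complete-medium value from the same replicate, leaving the processing attributable to the nitrogen shift.

Fifth, I will look at the atg7Δ samples. They should show essentially no rise, which would tell me that the wild-type signal comes from autophagy.

Sixth, I will graph the four pairs of corrected values and estimate the average difference between the media, with its uncertainty. If one medium is reliably higher, I will name it the stronger inducer. If the pairs disagree, I will say that these data do not separate them.

My reply will specify that the ranking applies at 12 hours, since the low-ammonium cultures may simply begin starving later. The scans are enough for this job, and I can finish it today.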